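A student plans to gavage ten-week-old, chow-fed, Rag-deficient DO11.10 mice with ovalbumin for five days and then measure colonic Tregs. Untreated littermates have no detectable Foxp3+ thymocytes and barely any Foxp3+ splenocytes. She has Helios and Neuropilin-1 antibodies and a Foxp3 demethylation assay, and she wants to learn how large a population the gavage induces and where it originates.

1. What might untreated colon contain? Its Foxp3+ percentage among CD4+ T cells could exceed wild type, despite her thymus and spleen results. Cross-reactive food or microbial antigens are the likely cause.

2. How should she measure induction? She should compare counts and percentages with untreated colon, separately on chow and on purified diet, which reduces the background. Reports conflict, so she must check every tissue herself.

3. Can her markers establish origin? They cannot, because background cells can match thymic Tregs on all three. Her direct thymus staining is better evidence.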